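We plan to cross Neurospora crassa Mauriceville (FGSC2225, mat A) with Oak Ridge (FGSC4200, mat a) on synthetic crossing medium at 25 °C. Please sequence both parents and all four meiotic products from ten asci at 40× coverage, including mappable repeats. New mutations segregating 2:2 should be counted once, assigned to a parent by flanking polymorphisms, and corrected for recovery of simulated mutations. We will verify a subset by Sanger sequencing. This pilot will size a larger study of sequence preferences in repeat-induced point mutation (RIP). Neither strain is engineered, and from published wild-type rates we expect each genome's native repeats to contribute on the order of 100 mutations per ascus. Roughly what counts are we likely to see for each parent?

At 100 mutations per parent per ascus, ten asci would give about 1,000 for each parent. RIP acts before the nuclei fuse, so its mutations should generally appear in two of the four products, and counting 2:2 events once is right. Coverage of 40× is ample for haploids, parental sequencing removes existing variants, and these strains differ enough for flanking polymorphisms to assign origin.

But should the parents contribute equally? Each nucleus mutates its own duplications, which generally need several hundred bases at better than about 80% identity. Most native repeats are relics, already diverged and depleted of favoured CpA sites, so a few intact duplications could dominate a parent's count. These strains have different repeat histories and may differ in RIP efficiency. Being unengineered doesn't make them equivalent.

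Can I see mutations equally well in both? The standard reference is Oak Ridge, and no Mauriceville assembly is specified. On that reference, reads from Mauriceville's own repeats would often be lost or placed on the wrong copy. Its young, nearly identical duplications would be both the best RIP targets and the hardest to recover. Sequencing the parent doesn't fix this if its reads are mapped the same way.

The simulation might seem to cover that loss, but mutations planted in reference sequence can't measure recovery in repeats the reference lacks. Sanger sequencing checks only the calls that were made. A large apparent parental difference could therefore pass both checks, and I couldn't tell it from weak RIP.

Suppose, then, that I could map everything perfectly. Would Mauriceville have many mutations to find? The figure of 100 presumes a nucleus competent for RIP, and nothing stated establishes that for each parent. A naturally broken component could remove almost a whole genome's contribution, however many repeats it carried.

I couldn't predict such a defect from the design, but experimental results for Mauriceville indicate that it performs little RIP, even when mated to a strain that performs it well. It carries an altered rid gene, which is a likely but unproven cause. The evidence isn't extensive, so I trust the direction more than any exact number.

I expect Oak Ridge to give on the order of 100 mutations per ascus, with wide variation, and Mauriceville only a handful. Over ten asci, that is around a thousand against several dozen, and better mapping won't close the gap. To confirm it, I would compare repeats that are shared and well covered in both parents, where runs of C-to-T changes should fall almost entirely on Oak Ridge haplotypes. The pilot can proceed, with the larger study planned around Oak Ridge as its only substantial source of RIP.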